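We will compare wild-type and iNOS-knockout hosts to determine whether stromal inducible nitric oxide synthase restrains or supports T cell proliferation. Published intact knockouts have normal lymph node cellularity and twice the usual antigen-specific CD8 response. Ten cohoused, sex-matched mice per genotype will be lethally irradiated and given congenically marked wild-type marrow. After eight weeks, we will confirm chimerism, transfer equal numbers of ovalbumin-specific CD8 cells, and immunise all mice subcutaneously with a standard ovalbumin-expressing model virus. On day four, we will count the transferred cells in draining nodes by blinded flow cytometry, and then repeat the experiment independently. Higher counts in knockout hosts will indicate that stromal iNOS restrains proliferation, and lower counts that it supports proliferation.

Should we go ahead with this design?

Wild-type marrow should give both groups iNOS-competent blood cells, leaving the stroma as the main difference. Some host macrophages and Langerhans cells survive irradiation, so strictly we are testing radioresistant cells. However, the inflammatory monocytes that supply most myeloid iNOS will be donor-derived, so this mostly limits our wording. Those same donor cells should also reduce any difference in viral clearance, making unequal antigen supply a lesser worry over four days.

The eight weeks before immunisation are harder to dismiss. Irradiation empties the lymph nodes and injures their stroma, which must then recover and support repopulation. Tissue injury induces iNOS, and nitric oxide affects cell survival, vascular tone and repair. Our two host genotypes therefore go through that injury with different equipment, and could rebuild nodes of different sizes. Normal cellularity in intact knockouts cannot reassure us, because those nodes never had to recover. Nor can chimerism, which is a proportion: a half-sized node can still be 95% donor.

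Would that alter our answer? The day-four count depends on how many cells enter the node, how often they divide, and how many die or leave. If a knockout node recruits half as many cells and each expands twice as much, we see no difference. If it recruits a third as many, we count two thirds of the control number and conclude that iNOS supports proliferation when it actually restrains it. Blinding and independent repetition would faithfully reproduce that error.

When would that shortfall arise? Some transferred cells will be in the node beforehand, but others are drawn in as inflammation increases entry and slows exit. Nodes that look equal at week eight could therefore still differ over the next four days. We need to measure their enlargement as well as their starting size.

Our set-up cannot tell us which way any difference would go. It is an observed feature of irradiated iNOS knockouts, on admittedly slender evidence, that their inflamed nodes can fail to trap lymphocytes even though unirradiated knockouts manage it. The mechanism remains untested, but the loss can reverse the apparent result.

We should not proceed as written. Let us give each chimera type its own unimmunised controls and compare immunised-to-unimmunised ratios of total and bystander cells, running unirradiated mice of both genotypes the same way. Similar swelling would let us read the specific counts with moderate confidence. Without it, the question stays open, however reproducible the counts are.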